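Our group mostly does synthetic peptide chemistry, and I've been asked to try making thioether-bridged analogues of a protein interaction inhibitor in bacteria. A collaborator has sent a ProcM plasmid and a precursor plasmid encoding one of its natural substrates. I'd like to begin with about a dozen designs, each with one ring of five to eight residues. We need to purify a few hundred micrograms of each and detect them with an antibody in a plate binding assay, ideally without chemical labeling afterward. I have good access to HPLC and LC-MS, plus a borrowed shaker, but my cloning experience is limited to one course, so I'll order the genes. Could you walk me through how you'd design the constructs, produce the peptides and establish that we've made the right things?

I'd coexpress each His-tagged precursor with ProcM in E. coli BL21(DE3), starting with the natural substrate and two designs.

1. Order finished, sequence-verified plasmids in your collaborator's precursor backbone, checking that its origin and resistance differ from the ProcM plasmid's.
2. Keep the leader and its junction intact. Give each core one serine or threonine and one cysteine, avoiding extras. Put the epitope before the leader, or simply use anti-His detection, since tags beside the core become part of the substrate. If you need one there, choose HA over FLAG, which can block cyclization by ProcM, possibly through its dense charge.
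3. Cotransform and grow 1 L with both antibiotics to OD600 0.6 to 0.8. Induce with 0.2 mM IPTG for 20 hours at 18 °C.
4. Lyse in 6 M guanidine, purify on nickel resin and finish by reversed-phase HPLC.
5. Confirm an 18 Da loss by LC-MS. Cyclization is mass neutral, so treat with TCEP and then NEM, which adds 125 Da to open-chain peptide. Confirm ring position by MS/MS, and check stereochemistry on your best binders.

Assay with the leader attached first, including leader-only and uncyclized controls. If the leader interferes, remove it with LahT150 protease and use a C-terminal HA tag after a glycine spacer, rechecking modification. Budget several liters then, because the leader is most of the mass.

For designs that won't cyclize, first move or swap any charged tag near the ring, then try shifting the bridge by one residue or swapping its ends.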